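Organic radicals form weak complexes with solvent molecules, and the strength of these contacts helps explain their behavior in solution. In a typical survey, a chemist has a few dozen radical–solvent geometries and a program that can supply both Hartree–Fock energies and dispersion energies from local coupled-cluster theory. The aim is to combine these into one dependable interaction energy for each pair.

Build each HFLD energy from two separately chosen ingredients:

ΔE_int = ΔE_UHF + E_disp(QRO)

The first is the counterpoise-corrected unrestricted Hartree–Fock interaction energy. The second is dispersion evaluated with quasi-restricted orbitals derived from that calculation.

Using the restricted determinant for both looks tidier, but the dispersion step alone demands it, and dispersion is nearly indifferent to the choice. In the Hartree–Fock term, UHF tends to be better by some tenths of a kcal/mol for aromatic radical cations with water, and about as good elsewhere. Its poor reputation in MP2 does not transfer to HFLD.

Reconsider the choice when you observe strong spin contamination. Read ⟨S²⟩ for each complex and open-shell fragment, and if it strays by more than about 0.2, calculate QRO and restricted open-shell totals too. That threshold rests on little evidence, so settle disagreements with DLPNO-CCSD(T), and test one typical pair in any event.

Hemibonded radicals need separate care. If local energy decomposition reveals large nondispersive correlation, no reference will rescue HFLD, and full DLPNO-CCSD(T) is required.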